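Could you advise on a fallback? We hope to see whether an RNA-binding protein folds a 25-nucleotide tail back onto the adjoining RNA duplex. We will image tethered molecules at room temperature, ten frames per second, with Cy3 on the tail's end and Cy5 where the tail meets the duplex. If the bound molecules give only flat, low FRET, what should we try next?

You would be searching a sizeable surface with a short-range probe fixed at one edge. A probe like that reports on its own neighbourhood, so contact farther along, or round the back, can pass almost unnoticed.

Cy5 covers the start of your duplex, and the protein might deliver the tail somewhere else. You could then reject folding that really occurs. This underestimate happens with POT1 on telomeric DNA, though for your RNA it is only a possibility.

A flat, low end-to-junction signal cannot exclude a loop, so I would next relocate Cy5. Leave Cy3 alone, and try positions roughly four and eight base pairs into the duplex alongside the original. These are starting points, as an RNA helix has a different geometry. Measure free RNA and the bound baseline for each, then examine several hundred traces under matched conditions. A tail returning near one of the new sites should give larger excursions there. If all three stay quiet, report that you detected no close approach to those sites at 100 ms resolution.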